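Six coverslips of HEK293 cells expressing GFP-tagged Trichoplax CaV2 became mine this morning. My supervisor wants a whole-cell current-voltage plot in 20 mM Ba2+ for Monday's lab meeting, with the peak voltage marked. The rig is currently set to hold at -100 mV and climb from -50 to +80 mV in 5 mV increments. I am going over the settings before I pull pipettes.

I need to add a 50 ms segment at -200 mV directly before each test step. Otherwise, this channel's Ba2+ current will wane as the sweeps accumulate, shrinking the right side of my plot and probably moving the peak negative. Even resting a minute at -100 mV would not prevent that, whereas the brief hyperpolarization does. I will start with sweeps 30 s apart and keep an eye on the seal. Once repeated +10 mV steps with the added segment give matching peaks, I can run the full series.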